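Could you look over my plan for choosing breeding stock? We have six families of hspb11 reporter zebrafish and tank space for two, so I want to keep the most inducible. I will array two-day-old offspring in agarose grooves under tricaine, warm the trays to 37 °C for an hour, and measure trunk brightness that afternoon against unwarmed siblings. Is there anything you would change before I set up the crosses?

Warm the offspring without tricaine, in wells where they can wriggle, and anesthetize them only for imaging 4–5 hours later. The reporter seems to follow the muscle activity that warmth provokes, so your plan could make every family look uninducible. Use 20–30 embryos per group, and rank families by mean warmed fluorescence divided by the mean of their unwarmed siblings. Since support for this comes from just one line, add a warmed and unwarmed pair under tricaine for one family. Expect that pair's ratio to stay near one.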